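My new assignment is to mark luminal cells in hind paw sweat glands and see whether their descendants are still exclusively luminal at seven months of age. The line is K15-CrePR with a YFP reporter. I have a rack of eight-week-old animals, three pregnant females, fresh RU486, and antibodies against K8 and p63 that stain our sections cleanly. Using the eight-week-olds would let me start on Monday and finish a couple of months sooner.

A quick run in those adults could make luminal cells look bipotent when they are not. By that age K15-CrePR also marks myoepithelial cells, which linger for months, and trimming treatment to two days would not spare them.

I'll wait for the litters, work out a pup dose, and give it each day from postnatal day 5 to 9. Paws taken on day 22 will get K8 and p63 staining and confocal imaging. For every mouse, I want YFP-positive myoepithelial cells divided by all YFP-positive coil cells to be almost zero, with far more luminal label than vehicle produces. If it isn't, I'll try less drug in that window or validate another driver.

Siblings will then reach seven months untreated, as will vehicle litters caged apart. I'll tally coil, duct and epidermis separately and entertain bipotency only if baseline mislabeling and leak cannot cover the myoepithelial count.

This timing has a mixed record across labs. A few eight-week-olds can serve as my check, since inducing them should light up both layers.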